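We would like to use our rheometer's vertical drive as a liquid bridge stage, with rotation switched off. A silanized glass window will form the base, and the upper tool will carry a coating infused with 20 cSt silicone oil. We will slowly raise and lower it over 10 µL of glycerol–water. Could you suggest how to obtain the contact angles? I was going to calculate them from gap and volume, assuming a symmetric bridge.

Add a side-view camera, because the two ends behave differently. Oil reaches the window without making it slippery. The angle there covers more than its dry range and follows the gap without plateaus, while its contact line scarcely shifts. Most sliding happens on the infused tool, at a nearly steady angle. Imaging both ends captures this, though its predictions have yet to be set against dry-angle ones. Drop the symmetry assumption, synchronize the images with the gap readout, and measure angle and contact radius separately at window and tool with the oil present.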